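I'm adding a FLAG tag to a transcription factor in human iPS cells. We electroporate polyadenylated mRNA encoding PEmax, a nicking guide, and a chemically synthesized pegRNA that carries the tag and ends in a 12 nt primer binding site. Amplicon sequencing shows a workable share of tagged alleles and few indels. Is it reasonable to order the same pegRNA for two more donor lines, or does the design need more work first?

Yes, order it again. Short binding sites become an accuracy concern when LINE-1 ORF2p copies a tailed template, since it apparently primes on poly(A) and adds stray sequence at the first-strand junction. In your experiment, the polyadenylated RNA only encodes the editor. The template is the untailed pegRNA, and PEmax copies it with an M-MLV enzyme, so that reason for moving to 30 nt does not apply.

Check that the new donors have no variants in the target sequences, edit them as before, and measure precise edits and indels in each line.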